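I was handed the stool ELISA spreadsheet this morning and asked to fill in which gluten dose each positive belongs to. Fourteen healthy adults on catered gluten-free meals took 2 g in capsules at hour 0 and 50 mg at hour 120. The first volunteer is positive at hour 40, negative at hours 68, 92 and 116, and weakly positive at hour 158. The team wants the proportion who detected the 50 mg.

I cannot treat those negatives as washout, because gram doses can resurface after a week at similarly weak levels. Hour 158 is 38 hours after the small dose, inside its provisional 12 to 72 hour window, but also inside the large dose's window of 12 to at least 192 hours. I'll enter "indeterminate, possible carryover" and report the proportion with such cases counted as detected, then undetected. Everyone shares this overlap, so I must say the design cannot isolate 50 mg. Rebound frequency is poorly known, and identically screened and sampled volunteers given only 2 g would let us check it.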